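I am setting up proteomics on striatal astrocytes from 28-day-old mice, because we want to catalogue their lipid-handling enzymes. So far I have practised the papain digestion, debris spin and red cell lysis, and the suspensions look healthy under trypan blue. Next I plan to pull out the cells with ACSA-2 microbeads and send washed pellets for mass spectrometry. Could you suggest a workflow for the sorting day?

Put an anti-O4 depletion ahead of your astrocyte selection. At this age, ACSA-2 beads alone may deliver only about 60% astrocytes, with oligodendrocyte-lineage cells making up around a third. Those cells survive the debris spin and are busy making lipids, so their enzymes would enter your catalogue.

Work in cold PBS with 0.5% BSA, incubate at 2–8°C and spin at 300 × g for 10 minutes. For up to ten million cells, proceed as follows.

1. Block Fc receptors for 10 minutes, then add anti-O4 beads at the datasheet dose for 15 minutes.
2. Wash, resuspend in 500 µL and load a rinsed MS column on the magnet. Collect the flow-through and three 500 µL washes, which contain your astrocytes.
3. Only then pellet these cells and label for 15 minutes with 10 µL ACSA-2 beads in 100 µL total.
4. Wash and select over two fresh columns in succession.

Plan for roughly 85% astrocytes. That estimate rests on limited evidence, so first sort half a suspension each way and stain for ACSA-2, O4 and viability.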